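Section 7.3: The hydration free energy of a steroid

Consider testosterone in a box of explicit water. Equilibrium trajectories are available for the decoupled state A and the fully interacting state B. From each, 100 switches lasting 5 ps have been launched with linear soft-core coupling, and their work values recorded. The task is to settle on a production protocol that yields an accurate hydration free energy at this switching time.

The telling detail is that a steroid-sized cavity must open within 5 ps. Under linear coupling, water remains inside the growing solute until it is forced out irreversibly, which wastes work and slows convergence.

Retain the soft-core potentials and combine them by enveloping distribution sampling:

U = −(sβ)⁻¹ ln[(1−λ)exp(−sβU_A) + λexp(−sβ(U_B−E))], where β = 1/kT.

1. Obtain the mean μ and standard deviation σ of ΔU = U_B − U_A at each end, using the switching energy definitions. Confirm that singular overlaps do not dominate.
2. Move the offset as E = (1−λ)μ_A + λμ_B.
3. Choose s = αkT/(|μ_A−μ_B| + 2σ_A + 2σ_B), initially with α = −10.
4. Drive λ linearly both ways, including the offset's change in the work.
5. Apply the Bennett acceptance ratio and add E(1) to the A-to-B result.

The negative sign is essential because it draws ΔU toward the moving offset. Configurations still holding water feel stronger coupling and empty sooner.

The starting α comes from model systems, so tune it on pilot dissipation, (⟨W_forward⟩ + ⟨W_backward⟩)/2, with the linear runs as a baseline.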